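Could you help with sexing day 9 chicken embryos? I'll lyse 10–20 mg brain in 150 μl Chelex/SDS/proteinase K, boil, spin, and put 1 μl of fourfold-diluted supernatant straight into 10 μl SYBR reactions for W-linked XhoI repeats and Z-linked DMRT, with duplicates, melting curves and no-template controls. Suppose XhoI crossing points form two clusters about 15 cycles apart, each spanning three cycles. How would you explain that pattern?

I start with what SYBR reports, which is any double-stranded product. Fifteen cycles corresponds to roughly 30,000-fold in starting template at ideal efficiency. A female's W chromosome carries thousands to tens of thousands of XhoI repeats, so she should cross very early. A male has no W, but I wouldn't necessarily expect a flat trace. Primer dimers, weakly related sequences or a trace of female DNA could each give a late signal. With such an abundant repeat, about one female genome among 30,000 male genomes would be enough.

Could the crude lysate make some females look late? SDS and Chelex carryover can inhibit PCR, but the supernatant is diluted fortyfold overall, and every sample is treated alike. Inhibition or poor lysis would have to cost 15 cycles in one distinct subset while leaving nothing in between. That is unlikely, and it would also delay or abolish DMRT. The twofold range in tissue mass explains about one cycle, and modest differences in recovery and inhibition readily account for the rest of each three-cycle spread.

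I would read the early cluster as ZW females and the late cluster as ZZ males giving background signal. DMRT should amplify comparably in both, with males about one cycle earlier for equal input, and subtracting its crossing point should tighten the clusters. The melting curves and no-template controls will help distinguish dimers from traces of real XhoI product, but neither would change the calls. I would repeat only samples with an intermediate XhoI value or a failed or very late DMRT.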